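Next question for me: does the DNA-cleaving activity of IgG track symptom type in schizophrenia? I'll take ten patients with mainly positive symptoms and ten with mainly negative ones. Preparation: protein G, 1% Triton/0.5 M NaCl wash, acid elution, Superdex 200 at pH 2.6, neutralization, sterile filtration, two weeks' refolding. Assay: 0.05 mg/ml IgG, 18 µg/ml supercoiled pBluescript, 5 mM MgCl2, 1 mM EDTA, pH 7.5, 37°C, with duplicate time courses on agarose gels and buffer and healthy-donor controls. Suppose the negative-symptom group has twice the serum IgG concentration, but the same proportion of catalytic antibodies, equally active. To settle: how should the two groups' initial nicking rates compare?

Your gel responds to any single-strand break that relaxes a supercoiled plasmid, whatever made it. The initial rate therefore reflects the nicking activity in the tube. Because every reaction contains 0.05 mg/ml IgG, the twofold serum difference disappears when you adjust the concentrations.

The main competing source of signal is a trace of serum DNase, which would be active with roughly 4 mM free magnesium. To distort the comparison, it would have to supply an appreciable share of the nicking and differ between groups. Protein G with a detergent and salt wash removes most passengers, and gel filtration at pH 2.6 dissociates complexes and separates the much smaller DNase I from IgG, so substantial carryover is unlikely. Acid exposure could instead hide activity through incomplete refolding, but both groups get the same treatment and recovery, so that should lower both rates alike.

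If there were no catalytic antibodies at all, both groups would also match, but at the slow background rate of the buffer control. Your controls distinguish that outcome from equal, real activity.

Under your supposition, the two groups should have the same initial nicking rate, a ratio of about 1 apart from donor and assay scatter. Take the slopes early, while most plasmid is still supercoiled. The negative-symptom group would have twice the total antibody activity per millilitre of serum, but you would see that only by multiplying the activity per milligram by each patient's serum IgG concentration.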